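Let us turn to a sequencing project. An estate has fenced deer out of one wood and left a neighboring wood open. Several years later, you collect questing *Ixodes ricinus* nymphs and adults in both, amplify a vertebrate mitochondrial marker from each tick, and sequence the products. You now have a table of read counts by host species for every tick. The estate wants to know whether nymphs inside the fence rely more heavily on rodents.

Many of you would take the host with the most reads in each adult and call it the nymphal meal. But think about what went into the tube. That adult fed twice, and it digested the blood inside gut cells, where larval remnants can last through two molts. In laboratory-fed adults, the first meal can be found about as frequently as the second, and sometimes it is all you find. A sequencer cannot tell you when the DNA arrived. Rodents that fed larvae would get credit for feeding nymphs.

So what do you do? Amplify each extract in triplicate, because scarce template can miss a tube altogether. Check your blanks and exclude misassigned reads. Then accept two hosts in an adult as potentially two true meals. Three in an adult, or two in a nymph, should send you looking for contamination or interrupted feeding.

Next, use the once-fed nymphs to estimate larval hosts. Beside every adult detection, write "larval or nymphal meal, stage unresolved," whatever its read count and whatever host you expected.

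Now count each host once per tick. Within each wood and stage, divide a host's detections by all host detections to get its share of detected meals. Do not weight by blood DNA content. Compare shares and detection rates across dates too, since hosts' signals may fade differently.

Then challenge your fence effect. In each wood, the nymphal rodent share is approximately (A − fL)/(1 − f), with A the share in adults, L the share in nymphs, and f the fraction of adult detections left from larval meals. This assumes comparable cohorts and detectability. Try a wide range of f in each wood, dropping values that produce negative shares. Claim a difference only if it persists throughout.

Finally, the evidence for carryover is slender, and laboratories get mixed results. Check your own pipeline on adults with two known meals, and confirm nymphal hosts by collecting nymphs from animals.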